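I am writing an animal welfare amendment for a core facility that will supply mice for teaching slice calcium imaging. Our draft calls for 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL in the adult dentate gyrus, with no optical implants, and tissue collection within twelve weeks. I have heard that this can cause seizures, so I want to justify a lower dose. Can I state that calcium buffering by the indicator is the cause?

No, buffering is only a candidate, as is interference with L-type calcium channels by the indicator's calmodulin. You can state firmly that this dose causes generalized seizures and some deaths, with seizures clustering at weeks 6–8 before mostly subsiding. Expression in granule cells is sufficient, and GCaMP6s raises their excitability, which is the most likely route to the seizures. Justify your amendment by the harm itself. Specify 200 nL of a 1:50 dilution, nominally 2 × 10^11 vg/mL, which nearly eliminates seizures over twelve weeks in unimplanted adults like yours.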